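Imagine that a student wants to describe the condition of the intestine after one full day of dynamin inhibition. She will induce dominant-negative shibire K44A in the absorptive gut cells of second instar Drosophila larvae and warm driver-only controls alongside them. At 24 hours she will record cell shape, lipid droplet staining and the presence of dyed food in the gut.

When does a 24-hour harvest mislead?

It misleads when the goal is to capture lipid build-up. In such larvae, droplets fill most of the posterior midgut by 6 hours and are nearly absent by 24.

Does that undermine her design?

No. Her question concerns the gut after a full day, so sparse droplets would be part of the answer, whatever causes their loss. A 6-hour sample would answer a different question.

What should she do?

She should dissect both groups at 24 hours as planned and report their condition at that time.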